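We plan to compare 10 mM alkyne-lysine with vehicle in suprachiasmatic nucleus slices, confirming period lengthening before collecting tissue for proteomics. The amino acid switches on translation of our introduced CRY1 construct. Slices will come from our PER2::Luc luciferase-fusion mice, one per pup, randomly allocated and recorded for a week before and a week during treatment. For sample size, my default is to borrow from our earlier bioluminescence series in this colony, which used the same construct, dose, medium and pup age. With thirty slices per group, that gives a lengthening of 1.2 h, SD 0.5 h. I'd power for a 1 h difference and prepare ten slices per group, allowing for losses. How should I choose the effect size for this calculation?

The first thing to settle is whether your earlier 1.2 h describes the experiment you are about to run. The response to extra CRY1 should depend on the clock's genetic background and on how much protein is made, so an estimate from another line or dose could mislead you. Yours comes from the same colony, construct, dose, medium and pup age, with the same kind of readout. Any effect of the luciferase fusion or of 10 mM alkyne-lysine itself should already be included. Nor is the amino acid likely to run out over a week, since each millilitre holds 10 µmol, vastly more than a slice could incorporate.

The estimate could also be a lucky high one. With thirty slices per group and an SD of 0.5 h, however, the standard error of the difference is about 0.13 h, giving a 95% interval of roughly 0.95 to 1.45 h. An effect nine standard errors from zero leaves little room for inflation through having been selected as significant, and your 1 h target already sits near the bottom of that interval.

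That leaves variability and losses. A 1 h difference is two standard deviations, which requires about seven slices per group for 90% power in a two-sided test at 5%. Preparing ten lets you lose three from each group. If the SD were 0.6 h, around the upper end of what your series supports, eight survivors per group would still give about 87% power. Taking one slice per pup and allocating randomly justifies counting slices as replicates, while the baseline week lets you account for differences in starting period. These figures apply to confirming the period change, as power for individual proteins depends on their own effects and variances.

Keep your default: power for a 1 h difference with an SD of 0.5 h, and prepare ten slices per group.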